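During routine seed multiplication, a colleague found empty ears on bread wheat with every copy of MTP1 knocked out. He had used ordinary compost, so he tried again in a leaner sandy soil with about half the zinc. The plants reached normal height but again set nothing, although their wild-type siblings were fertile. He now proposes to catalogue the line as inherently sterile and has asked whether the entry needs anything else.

The telling detail is that height recovered while fertility did not. That is expected when zinc remains too high for the flowers. Without MTP1, stem nodes let surplus zinc through, disabling both sexes in compost, and halving the supply is insufficient.

Before cataloguing the line, he should genotype fresh seedlings from a parent with one functional allele, allowing at least 30 per knockout wanted. He must wash away all soil, then grow them beside wild types in equal volumes of perlite and sand.

The crucial feed ingredient is ZnSO₄ at only 0.005 µM. The remainder comprises, in mM, KNO₃ 5, NaNO₃ 2, Ca(NO₃)₂ 1.5, MgSO₄ 1, KH₂PO₄ 0.5 and MES 2.5 (pH 5.8), and, in µM, FeEDTA 25, KCl 5, H₃BO₃ 1, MnCl₂ 0.6, CuCl₂ 0.2 and Na₂MoO₄ 0.1. Three feeds weekly until maturity should restore seed set.

Experience covers few plants and one cultivar, so he should look for black, iodine-stained pollen just before anthesis. Poor fertility calls for an anther zinc measurement before any change of feed.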